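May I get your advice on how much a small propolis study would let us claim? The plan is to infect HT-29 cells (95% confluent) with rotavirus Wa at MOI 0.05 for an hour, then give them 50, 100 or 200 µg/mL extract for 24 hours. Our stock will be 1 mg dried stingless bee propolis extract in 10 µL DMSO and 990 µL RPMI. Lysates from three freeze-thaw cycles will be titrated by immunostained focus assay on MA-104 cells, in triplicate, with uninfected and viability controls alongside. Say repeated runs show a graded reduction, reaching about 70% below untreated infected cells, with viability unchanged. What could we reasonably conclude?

Your comparison is with untreated cells, and the DMSO rises in step with the extract, so in principle a solvent effect could mimic a dose response. The stock is 1 mg/mL in 1% DMSO, which puts your three doses at 0.05%, 0.1% and 0.2% DMSO. HT-29 cells generally tolerate those levels well for 24 hours. To explain your result, 0.2% DMSO would have to remove most of the virus yield while leaving viability intact, which is very unlikely. A matched vehicle well is easy to include for publication, but I wouldn't expect it to change the interpretation.

You could reasonably conclude that the extract, added after infection, reduces the yield of infectious rotavirus Wa in HT-29 cells in a concentration-dependent way, without detectable cytotoxicity at the doses tested. A 70% reduction is about 3.3-fold, or 0.5 log₁₀. That is a modest effect, but a focus assay can resolve it when independent runs agree. Report the titres in focus-forming units per millilitre, with the variation between runs, as well as the percentages.

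Because you titrate freeze-thaw lysates, the measurement includes virus held inside cells, so the drop points to less infectious virus overall. And because treatment starts after the one-hour adsorption, the result supports activity after initial attachment. It doesn't identify the step: at an MOI of 0.05 over 24 hours, reduced replication, assembly, progeny infectivity or spread could each contribute. Time-of-addition and cell-free virus incubation experiments would be the natural follow-up, while the active constituent and any benefit in animals remain separate questions.

A fair sentence for the paper would be: "Post-infection treatment with stingless bee propolis extract reduced infectious rotavirus Wa yield in HT-29 cells in a concentration-dependent manner, by approximately 70% at 200 µg/mL, with no measurable loss of cell viability."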